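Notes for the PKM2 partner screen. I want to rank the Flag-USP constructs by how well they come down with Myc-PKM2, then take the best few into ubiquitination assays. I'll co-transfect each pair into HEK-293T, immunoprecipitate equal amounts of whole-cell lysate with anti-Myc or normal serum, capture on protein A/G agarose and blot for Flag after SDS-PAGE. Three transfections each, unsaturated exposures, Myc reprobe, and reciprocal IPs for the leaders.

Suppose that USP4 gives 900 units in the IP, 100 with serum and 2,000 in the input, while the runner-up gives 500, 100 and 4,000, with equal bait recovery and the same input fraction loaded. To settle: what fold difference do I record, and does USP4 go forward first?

The two constructs differ in expression as well as binding, so each needs comparing with its own input. After subtracting serum, USP4 gives 800/2,000 = 0.40 and the runner-up gives 400/4,000 = 0.10. Differences in transfer or Flag detection between USPs should largely cancel, because each ratio compares a protein with itself. Bait recovery and input fraction are already matched.

Dividing by input could over-penalize the runner-up if its higher expression saturates the bait. However, USP4 brings down twice the net signal from half the input, so saturation could shrink its lead but is unlikely to reverse it.

Overexpressing tagged proteins could also produce an association that is absent at natural levels. That limits what you can claim about endogenous PKM2, but it is a poor explanation for this ranking. Both constructs share the tags and bait, and mass action would favor the more abundant runner-up. For choosing follow-up candidates, that uncertainty is acceptable.

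Record a fourfold higher background-subtracted, input-normalized co-IP recovery for USP4, without calling it an affinity ratio. Take USP4 forward first, with the reciprocal IP as planned.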